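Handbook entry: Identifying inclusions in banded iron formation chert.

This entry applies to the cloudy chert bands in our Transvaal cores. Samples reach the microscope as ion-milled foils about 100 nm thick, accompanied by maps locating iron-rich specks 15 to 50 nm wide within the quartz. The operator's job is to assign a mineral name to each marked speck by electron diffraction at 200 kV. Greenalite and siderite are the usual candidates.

A quick pattern with quartz subtracted can suggest the wrong mineral, because electrons scattered by both host and inclusion leave spots belonging to neither lattice. Destroy the host's crystallinity before indexing.

1. Finish quartz calibration, texture imaging and valence work, because irradiation is irreversible and may alter chemistry.
2. Practise on an unmarked speck, since no dose thresholds are established. If it fades alongside the quartz, switch to low-dose nanobeam diffraction on grains spanning the foil.
3. Record the untreated target for comparison.
4. Expose the whole selected area, short of full focus, until only a 4 Å halo remains of the quartz pattern. This essential step works because quartz amorphizes before greenalite or siderite.
5. Record again at that tilt. Genuine spots hold their positions, whereas new ones at 2.97 and 2.53 Å suggest breakdown to magnetite.
6. Tilt and index, treating any fresh quartz that enters. Siderite shows 3.59, 2.79, 2.35 and 1.73 Å. For edge-on greenalite, require the roughly 23 Å superlattice as well as 7.2 Å, because its relatives share the latter.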